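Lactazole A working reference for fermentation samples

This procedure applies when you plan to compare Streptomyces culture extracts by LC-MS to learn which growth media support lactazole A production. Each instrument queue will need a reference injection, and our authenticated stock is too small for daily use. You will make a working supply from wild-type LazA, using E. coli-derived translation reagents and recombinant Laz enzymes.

A hurried preparation can put a compound that is 18 Da off into the reference vial, making productive cultures look negative. It is tempting to build the azoles first, as the thiomuracin and goadsporin pathways do. LazA treated that way still cyclizes, but with the wrong number of dehydrations.

1. **Set aside 2.5 µL of translated LazA without any enzyme pretreatment.** Successive treatment with LazDEF, LazBF and LazC gives chiefly Dha4-lactazole, in which Ser4 is needlessly dehydrated. LazDEF followed by the others together gives Ser10-lactazole, in which a required dehydration is absent.

2. **Make one cocktail containing all five enzymes.** It should hold 2 µM LazB, 2 µM LazC, 1 µM LazD, 1 µM LazE and 2 µM LazF in 50 mM Tris (pH 8.0), 10 mM MgCl2, 5 mM ATP and 1 mM DTT. Premixing ensures that no enzyme gets a head start.

3. **Complete it with Streptomyces tRNA-Glu at 10 µM and the corresponding synthetase at 1 µM.** LazB needs the charged tRNA as its glutamate donor.

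4. **Pipette 12.5 µL of cocktail onto the precursor in one go.** This is the decisive step, since it limits over- and underdehydrated material to less than 1%.

5. **Allow approximately 16 hours at 25 °C.** This gives the full series of modifications time to proceed.

6. **Examine three extracted ion chromatograms.** Doubly charged lactazole A appears at m/z 701.20, the Dha4 form at 692.20 and the Ser10 form at 710.20. Viewing only the native trace would conceal a mixture.

7. **Compare the batch with a little authenticated stock.** Mass alone cannot establish identity, so retention time and MS/MS fragments must also agree.

Release the batch if it matches and both side traces are negligible. Otherwise, remake it with a fresh, complete cocktail.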